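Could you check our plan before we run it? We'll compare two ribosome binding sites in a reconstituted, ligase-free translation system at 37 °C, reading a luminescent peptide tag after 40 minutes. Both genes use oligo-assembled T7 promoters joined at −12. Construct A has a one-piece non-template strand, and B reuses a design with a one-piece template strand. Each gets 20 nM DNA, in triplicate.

Your constructs differ in something that a sequence alignment won't show: which strand is discontinuous. Enzymes can distinguish such arrangements, and any resulting rate difference gets credited to the variable you meant to test.

B has its nick in the non-template strand. In plain T7 transcription at 30 °C, that roughly doubles response times, whereas A's template nick performs nearly like an intact promoter. The mechanism is uncertain, and your temperature and mixture differ, but I suspect B will make less RNA and its ribosome binding site will look unfairly weak.

Rebuild B first, with a continuous non-template strand and the template split at −12, exactly like A. To learn whether the nick matters in your mixture, also run one ribosome binding site in both layouts and with an intact promoter, taking early readings before the signal levels off.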